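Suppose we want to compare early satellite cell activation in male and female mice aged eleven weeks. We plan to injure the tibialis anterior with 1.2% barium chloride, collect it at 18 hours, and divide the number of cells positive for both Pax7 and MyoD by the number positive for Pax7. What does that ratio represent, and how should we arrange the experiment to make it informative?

Begin with N satellite cells in a muscle. Let the injection damage a region containing a fraction f of them, and let r be the fraction in that region still detectable at 18 hours. Assuming little division or migration so early, and no loss in spared tissue, the count is

C = Nfr + N(1 − f).

If a is the activated fraction among detectable cells in damaged tissue, and b is that in spared tissue, the pooled ratio is

P = [fra + (1 − f)b] / [fr + (1 − f)].

The obvious approach is to inject 50 µL so that f approaches one. Then P equals a, and r cancels. The ratio looks clean however few cells are left.

Yet r matters most. A 10 µL injection roughly halves the count at 18 hours, and 50 µL leaves far fewer. Day-four proliferation is similar with both, so it gives no warning. Low r probably reflects death, though loss of Pax7 would lower it too, and either fluid volume or barium dose could explain the difference between injections.

The procedure follows from these terms.

1. Keep r higher by injecting 10 µL of 1.2% barium chloride in sterile demineralised water. This retains more cells whether volume or dose is responsible.
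2. Allow for f being below one. Spared cells raise C and may be inactive, pulling P below a. Section at several levels and score damaged and spared regions separately, obtaining a and b directly.
3. If f is low, try raising it through needle placement before increasing volume.
4. Estimate r by dividing Pax7-positive cells per fibre in damaged regions by the value in uninjured controls of the same sex.
5. Report absolute counts with a, which describes only the remaining cells.

Inject both sexes with 10 µL, and compare their activation within damaged regions.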